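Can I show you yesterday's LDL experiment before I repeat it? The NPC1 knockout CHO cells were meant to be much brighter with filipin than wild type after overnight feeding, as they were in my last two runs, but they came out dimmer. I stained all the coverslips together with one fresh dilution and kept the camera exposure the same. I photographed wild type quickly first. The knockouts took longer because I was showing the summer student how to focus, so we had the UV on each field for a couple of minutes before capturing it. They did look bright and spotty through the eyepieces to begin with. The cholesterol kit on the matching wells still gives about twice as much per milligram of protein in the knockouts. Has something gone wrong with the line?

Your line is almost certainly fine, and the filipin just bleached. It fades within seconds to tens of seconds under UV, so a couple of minutes per field could easily reverse the result. The knockouts started out bright and spotty, and the kit independently shows twice the cholesterol.

You may not need to repeat the experiment. If the coverslips have been kept cold and dark, image both lines again today in areas well away from those you illuminated. Focus in transmitted light, then open the UV shutter only for the capture, using low lamp power and identical settings. Set the exposure on a spare knockout field so the puncta don't saturate. If the signal has faded everywhere, stain spare coverslips or repeat with the same protocol.

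Leave yesterday's images out of the quantification, and give the student a spare coverslip to practise on.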